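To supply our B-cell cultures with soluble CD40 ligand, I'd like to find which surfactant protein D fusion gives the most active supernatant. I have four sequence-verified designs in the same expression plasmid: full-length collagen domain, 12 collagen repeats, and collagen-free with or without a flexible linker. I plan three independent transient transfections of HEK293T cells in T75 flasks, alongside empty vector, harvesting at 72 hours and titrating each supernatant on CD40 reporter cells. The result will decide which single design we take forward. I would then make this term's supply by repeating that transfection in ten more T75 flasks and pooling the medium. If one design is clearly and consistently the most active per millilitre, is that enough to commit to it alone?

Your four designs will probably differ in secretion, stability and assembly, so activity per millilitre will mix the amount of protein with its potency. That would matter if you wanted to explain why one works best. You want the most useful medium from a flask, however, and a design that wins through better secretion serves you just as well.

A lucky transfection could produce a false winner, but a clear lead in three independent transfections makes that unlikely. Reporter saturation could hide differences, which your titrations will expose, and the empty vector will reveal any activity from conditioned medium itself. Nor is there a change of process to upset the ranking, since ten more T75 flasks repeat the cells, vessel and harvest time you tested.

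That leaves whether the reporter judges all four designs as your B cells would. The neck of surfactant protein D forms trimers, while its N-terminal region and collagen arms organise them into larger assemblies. Your designs may therefore assemble differently, but what matters for the choice is whether the assay gives credit for useful assembly. It does, because you are measuring CD40 signalling, which depends on receptor clustering in both the reporter and the B cell. A design's ability to cluster the receptor already contributes to its titration curve, along with how much of it is secreted and survives for 72 hours. The two cell types may need different doses, and near ties could fall either way, but you would be acting on a clear lead across dilutions in three separate transfections. Nothing here gives a reason to expect such a lead to reverse.

The medium you eventually use will also be the same kind of material that earned that lead, made from the same plasmid by the same procedure. Any difficulty that HEK293T cells have with a particular collagen length or linker will already have counted against it, and pooling ten flasks will smooth out differences in transfection efficiency.

So yes, commit to the clear, consistent winner alone, whichever of the four it is. Transfect the ten flasks, pool the medium, and set its working dilution as you would for any new batch.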